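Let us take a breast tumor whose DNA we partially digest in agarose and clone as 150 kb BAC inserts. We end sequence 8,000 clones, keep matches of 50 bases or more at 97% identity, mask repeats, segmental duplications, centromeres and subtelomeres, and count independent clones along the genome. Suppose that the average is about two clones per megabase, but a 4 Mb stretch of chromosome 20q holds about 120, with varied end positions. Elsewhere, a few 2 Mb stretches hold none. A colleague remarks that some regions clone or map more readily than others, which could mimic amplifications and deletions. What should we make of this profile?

Your colleague's mechanism is real, so I would ask how much bias each step could supply. Agarose protects the DNA from shearing, with little sequence preference. Partial digestion and size selection favor regions with suitably spaced restriction sites, and some inserts survive poorly in E. coli, although low-copy BACs limit this. These effects plausibly shift recovery by roughly twofold over megabases. The 20q stretch should hold about eight clones and holds 120, a fifteenfold excess sustained over 4 Mb. The varied ends also exclude repeated picking of a few clones that grew well.

Mapping could pile up reads from collapsed repeats, but your masking removes the main sources. Masking and the identity cutoff otherwise mostly lose clones, so they could deepen a gap far more easily than build this peak.

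The gaps have a simpler explanation. A 2 Mb stretch should hold four clones, and its chance of holding none is about 2%. Among roughly 1,500 such windows, that predicts around 25 to 30 empty ones without any deletion or bias. A few are entirely unremarkable.

I would read 20q as a real high-level amplification, roughly fifteenfold above the sample's average representation, in a region commonly amplified in breast cancer. Absolute copy number will depend on ploidy and normal-cell admixture. The empty stretches provide no evidence of deletion at this depth, and finding losses would take array CGH or deeper sequencing.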